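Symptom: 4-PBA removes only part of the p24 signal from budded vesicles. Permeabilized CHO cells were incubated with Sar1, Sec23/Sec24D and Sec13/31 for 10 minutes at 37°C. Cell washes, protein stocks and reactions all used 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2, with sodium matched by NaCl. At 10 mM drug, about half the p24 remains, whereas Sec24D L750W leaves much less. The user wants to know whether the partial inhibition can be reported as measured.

A drug effect at the B site can be underestimated when the reaction contains acetate, as it does with B88, KHM or proteins stored in them. Acetate binds the arginines that recognize the carboxylates of cargo and 4-PBA. Here the washes, stocks, reactions and salt control all use chloride, so that competitor is absent. Keep the buffer and analyze the experiment as usual.

1. Quantify each vesicle band within the linear range of detection, and calculate its treated/control ratio.
2. Confirm that the reaction lacking coat proteins releases little cargo and that ribophorin I stays out of the vesicle fraction. Calnexin, BiP, GRP94 and ERp57 cannot serve as contamination markers, since their packaging rises when the site is blocked.
3. Calculate the ratios for syntaxin 5, membrin, Erv46 and Rer1. These cargoes do not need the B site and should change together. Leave out Sec22b, which is a suitable reference only with Sec24A/B.
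4. Divide the p24 ratio by the mean of those four ratios. This separates reduced capture from reduced vesicle production.
5. Treat the L750W reaction in the same way, and use it as the level of complete blockade. Expect a fifth to a quarter of p24 packaging to remain after correction, even though the raw band is very faint.
6. Repeat with independent cell preparations and several doses around 10 mM, keeping sodium constant. Blot for ERGIC-53 as a second responsive cargo.

Losing about half of the p24 is the expected response at this dose in CHO cells with Sec24D. The drug has only millimolar affinity, so it should inhibit less than a mutation that disables the site. If the integrity controls are clean, report the corrected value as partial inhibition, alongside the mutant value. The result gives no reason to remake the reagents.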